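A large circular plasmid sits in the well of a pulsed-field gel until a nuclease cuts it open. Once released, it can land on a linear plasmid of similar length. You see one band with the enzyme and one without, and count one plasmid where the bacterium has two.

In capillary electrophoresis, conditions that separate free mRNA from lipid nanoparticles let free plasmid travel with the particles. No separate peak appears, so all the DNA seems packaged. Both times, two things arrive together and get one name.

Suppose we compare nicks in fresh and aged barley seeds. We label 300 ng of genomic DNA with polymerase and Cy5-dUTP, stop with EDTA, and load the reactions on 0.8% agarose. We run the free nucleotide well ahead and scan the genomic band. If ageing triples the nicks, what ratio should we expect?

Once more, position is our only evidence of identity, and whatever travels with the DNA will be counted as DNA. The hidden companion here could come from the dye stock. CF680R-dUTP, and some batches of Atto680-dUTP, contain fluorescent impurities that comigrate with genomic DNA on agarose. For our Cy5 stock that is only a suspicion, but if it holds, both bands will be too bright and the ratio will fall below three.

So prepare no-DNA and no-polymerase controls with the full amount of dye, and run them with and without passage through a P30 gel-filtration spin column, which retains small molecules. A genomic-position band without DNA would expose the impurity. Unless the unpurified controls are negligible beside the fresh seeds' signal, put every reaction through the column before loading.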